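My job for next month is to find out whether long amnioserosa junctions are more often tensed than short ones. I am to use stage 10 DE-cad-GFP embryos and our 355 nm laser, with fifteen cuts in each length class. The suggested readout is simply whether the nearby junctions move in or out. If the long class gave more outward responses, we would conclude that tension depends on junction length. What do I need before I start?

Outward movement after an amnioserosa cut goes with cutting the nucleus below, while the usual response is inward. I'm relying on a correlation there, since it doesn't come from a side-by-side test, but I won't run this with GFP alone. If my long junctions happened to cross more nuclei, I could mistake that for a length effect.

Aiming at the cadherin signal won't protect me. Nuclei often poke under adjacent cells, and damage can spread beneath the focal plane. Perhaps the injured nucleus drives the movement, or perhaps its bulge really stretches the junction. I wouldn't have a clean measurement either way.

So I need Histone-RFP in the stock. I'll image both colours in 0.3 µm z-steps and note hit or miss for every shot, then overlay projections from 0.8 s before and 4.8 s after. Uncut regions will give me drift, and a few germband cuts will show proper recoil.

I'll start the cross this week, keep cutting until each class has fifteen nucleus-sparing cuts, and compare long with short using only those.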